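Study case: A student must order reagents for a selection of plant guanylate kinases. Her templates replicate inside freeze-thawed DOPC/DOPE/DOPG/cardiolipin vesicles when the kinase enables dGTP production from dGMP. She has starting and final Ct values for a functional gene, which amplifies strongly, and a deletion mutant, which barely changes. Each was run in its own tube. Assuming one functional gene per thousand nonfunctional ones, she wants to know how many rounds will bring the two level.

**Question 1. Can she forecast the rounds from her two tubes?**

No. During selection, producers and nonproducers share a suspension. Nucleotide products can apparently cross this membrane despite being charged, allowing nonfunctional genes to replicate even with one template per vesicle. Separate tubes hide that subsidy, so she would probably order too little.

**Question 2. What should she prepare and measure?**

She should make a tighter membrane with 30 mol% cholesterol. For 10 mg of lipid, she combines 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol.

She encapsulates each gene separately, since premixed DNA would confuse shared product with shared compartments. Once thawing is finished, she sets up each population alone and a 1:1 mixture, all with DNase outside. Gene-specific qPCR before and after incubation gives A = E^(Ct_start − Ct_end), where E is the fold increase per cycle. A higher mutant A in the mixture than alone signals cross-feeding. Enrichment is R = A_functional/A_mutant within the mixture.

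She runs replicates with both the old and new membranes and takes the best R that leaves enough functional DNA. This comparison matters because 30% is a thinly tested starting point. If feeding stays high, she can try diluting or sequestering escaped product and measure again.

**Question 3. How does she turn this into an order?**

She first confirms R with premixed templates, lowering the DNA concentration if it drops, since co-encapsulation is then likely. Each round multiplies the ratio by about R, so she needs n ≈ log(1000)/log(R) rounds, rounded up. If R were 3, she would budget seven rounds, and if it were 6, four. She should use her own confirmed value and allow some reserve.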